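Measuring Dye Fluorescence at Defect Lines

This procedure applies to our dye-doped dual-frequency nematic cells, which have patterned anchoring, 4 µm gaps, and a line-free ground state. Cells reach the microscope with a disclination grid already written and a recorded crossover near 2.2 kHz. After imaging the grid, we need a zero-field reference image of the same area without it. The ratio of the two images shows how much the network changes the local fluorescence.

1. Confirm the crossover at stage temperature by finding where the field's aligning effect reverses. It climbs as the cell warms.

2. Ramp from 6.5 kHz down to 1 kHz at about 8 Vrms over tens of seconds. The director fluctuates strongly around crossover, which dismantles the network. Low-frequency drive alone can let grid fragments return in the reference, where they would cancel the signal you want.

3. Repeat more slowly, or at slightly higher amplitude, if lines remain. Keep increases small to limit heating.

4. Dwell at 1 kHz until alignment is mostly vertical and the lines are gone, then turn off the drive. The cell can now settle into its ground state.

5. Examine the settled cell with the polarizers both in and out, because they can mask lines. Reject references containing periodic remnants, and exclude stray domain boundaries from analysis. Reliability has not been quantified, so check each new mixture over several cycles.

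6. Record the reference at unchanged exposure so that intensities are comparable. Subtract the camera background from both images, then divide the grid image by the reference.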